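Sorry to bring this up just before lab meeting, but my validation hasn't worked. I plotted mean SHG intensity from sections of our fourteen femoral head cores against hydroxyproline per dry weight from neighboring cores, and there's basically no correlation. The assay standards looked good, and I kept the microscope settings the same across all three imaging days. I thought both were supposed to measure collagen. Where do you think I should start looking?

I'd start with what each method measures, because both may have worked. Hydroxyproline per dry weight gives collagen's share of the tissue mass, which varies little in bone. SHG depends roughly on the square of local collagen density, and strongly on molecular order and orientation, so the two needn't correlate.

I'd check these in order:

1. Look at the spread in hydroxyproline. If differences between cores are barely larger than those between replicates, there's little to correlate. With fourteen samples, a correlation near zero also has a 95% confidence interval of roughly minus 0.5 to plus 0.5.
2. Check what went into the SHG mean. Whole-field averages largely reflect how much bone is in view, so remeasure within a bone mask, subtract background and check for saturation. In thin undecalcified sections, deep osteoid can outshine mature bone despite having fewer fibrils, possibly because mineral dims the signal. If you see bright surface bands, measure them separately, and confirm they're unmineralized by backscattered electron imaging of the same section.
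3. Plot SHG by imaging day. Identical settings don't guarantee identical power or pulse width. If the days separate, reimage in one session with a reference section.
4. Rotate one section by 45 and 90 degrees. If its mean changes as much as your samples differ, use circular polarization or average several polarization angles. Keep cutting direction, thickness and imaging depth consistent too.
5. Review the core preparation. Residual marrow fat and differences in mineral both alter dry weight, and good standards won't reveal that or incomplete hydrolysis. Wash, defat and dry to constant weight, then run replicate hydrolysates.

Neighboring cores can also differ substantially in femoral heads, especially arthritic ones, so next time assay material from the same core you image.

If you need collagen amount, keep hydroxyproline as the measure. If you want to validate SHG, compare its bone area fraction with histology or micro-CT (which misses osteoid), or its fiber orientation with polarized light on the same section.

For lab meeting, show the scatterplot colored by imaging day, and say that mean SHG didn't track bulk collagen content in these cores and that masked analysis is next. That's a useful result, with nothing to apologize for.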